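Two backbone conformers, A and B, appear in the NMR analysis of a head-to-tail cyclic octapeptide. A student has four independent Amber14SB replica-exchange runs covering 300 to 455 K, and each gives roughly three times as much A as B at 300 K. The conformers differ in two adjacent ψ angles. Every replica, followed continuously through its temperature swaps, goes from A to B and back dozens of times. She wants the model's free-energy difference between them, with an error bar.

Frame counts arise from residence times. If A converts to B at rate k(AB) and returns at rate k(BA), the population of B changes as dp(B)/dt = k(AB)p(A) − k(BA)p(B). The starting condition is forgotten over a time of about 1/[k(AB) + k(BA)]. Only in runs much longer than this do counts reflect stability.

In small rings, that condition can fail when neighboring ψ angles must flip together. Crossings are then absent or go one way, and repeats can agree because they face the same barrier. Here, however, each continuous replica makes dozens of round trips. These are real conformational changes, since following a replica excludes jumps caused merely by swapping. Ordinary counting is appropriate.

At equilibrium, each basin's population is proportional to exp(−G/RT). Dividing one population by the other and taking the logarithm gives ΔG = G(B) − G(A) = −RT ln[p(B)/p(A)]. The calculation follows directly.

1. Remove the initial relaxation from each run, for example the first 10%, and retain the frames at 300 K.
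2. Assign frames to A or B using the two ψ angles, with identical boundaries for all runs.
3. Calculate ΔG = −RT ln[N(B)/N(A)] for each run, where N is the frame count and RT is 2.49 kJ/mol. A ratio of three to one puts B about 2.7 kJ/mol above A.
4. Average the four values. With sample standard deviation s, the standard error is s/2, and the 95% interval is the mean ± 3.18s/2. Use runs as the independent units because successive frames are correlated.
5. Confirm that the early and late halves give compatible values and that small boundary shifts matter little.

The student can report this as the equilibrium difference for her force field and solvent. The interval describes sampling uncertainty and does not include error in the model itself.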